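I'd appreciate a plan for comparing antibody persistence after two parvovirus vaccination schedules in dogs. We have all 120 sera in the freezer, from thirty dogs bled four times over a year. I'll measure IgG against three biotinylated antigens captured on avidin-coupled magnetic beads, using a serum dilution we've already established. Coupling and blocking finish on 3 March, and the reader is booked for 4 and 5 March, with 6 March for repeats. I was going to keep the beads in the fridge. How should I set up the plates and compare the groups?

Your fridge is fine. Antigen-bearing beads, particularly avidin-captured ones, can drift up or down when a batch spends weeks at 4°C, and projects that run that long call for single-use aliquots at −80°C. Your sera span a year, but every measurement falls within three days of coupling, so go ahead with ordinary refrigerated stock.

1. Lay out three 96-well plates. Each takes ten dogs, with four bleeds in duplicate, filling 80 wells. Use the other 16 for a six-point reference series, a control serum and a blank, all in duplicate.
2. Keep each dog's bleeds together and balance the two schedules across plates. This matters most, because it stops plate differences from appearing as changes over time or differences between schedules.
3. Prepare enough beads for four plates, allowing one for repeats. At 500 beads per region per well with 25% extra, you need 240,000 per region, counted after the final wash.
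4. Hold the blocked beads at 4°C, away from light, in your normal storage buffer. On each assay morning, resuspend them thoroughly and pool what you need.
5. Thaw and mix the sera, then dilute them as established. Use the same lot of anti-dog IgG detection reagent, incubation times and reader settings throughout.
6. Aim to read at least 30 beads per region in each well. Inspect blanks, controls and duplicate agreement as each plate finishes. Use 6 March for failed wells and for samples needing another dilution, repeating all four bleeds from an affected dog together.
7. Subtract background and convert median fluorescence to relative units using each antigen's reference curve on that plate.
8. Fit log antibody level against time since vaccination, schedule and their interaction, with a random intercept for each dog. The interaction tells you whether levels decline differently under the two schedules. Report it with a confidence interval for each antigen.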